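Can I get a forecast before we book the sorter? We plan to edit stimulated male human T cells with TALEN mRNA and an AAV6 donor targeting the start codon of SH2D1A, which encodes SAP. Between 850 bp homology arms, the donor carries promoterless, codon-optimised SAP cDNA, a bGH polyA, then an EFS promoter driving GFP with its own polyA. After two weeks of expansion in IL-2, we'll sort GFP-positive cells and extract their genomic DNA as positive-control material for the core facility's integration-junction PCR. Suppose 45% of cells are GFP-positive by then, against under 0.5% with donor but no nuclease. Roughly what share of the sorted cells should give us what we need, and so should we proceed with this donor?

What the core needs is DNA in which the donor joins the SH2D1A locus as designed, so we must ask how else a cell could turn green. The EFS promoter makes GFP visible, but it does so wherever the donor sits. Fluorescence alone therefore does not prove targeting.

AAV6 delivers the template and also leaves episomes that can express it. Two weeks of division in IL-2 should dilute these heavily, and your donor-only control agrees. Under 0.5% against 45% suggests that episomes and nuclease-independent integration account for only about one green cell in a hundred.

The TALENs invite homologous repair, but their breaks can also capture vector by end joining, either at the target or elsewhere. The donor-only control cannot reveal this. Still, stimulated T cells are cycling, the 850 bp arms are ample, and the mRNA is short-lived. I would expect capture to contribute a minority of such a large signal. Some imperfect insertions will also retain one correct junction.

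Then there is the cargo. The SAP cDNA could offer a competing stretch of homology, but codon optimisation reduces that risk. The bGH polyA ends the endogenous transcript and the nearby EFS promoter might disturb SAP expression, which would matter in a functional study. Your PCR needs only the DNA, and I would not expect altered SAP levels to eliminate edited cells during ordinary expansion.

Because the gene is X-linked and the cells are male, each correctly targeted cell supplies one edited copy, with no unedited partner. That is plenty in a bulk extraction, and a positive control does not need to be pure.

I expect roughly 90% of sorted cells to carry the targeted junction, so proceed with this donor and book the sorter. Just confirm that each primer pair has one primer in the genome beyond the homology arm and one in the insert. The percentage is an estimate that could be ten or fifteen points lower, but I am very confident the DNA will serve.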